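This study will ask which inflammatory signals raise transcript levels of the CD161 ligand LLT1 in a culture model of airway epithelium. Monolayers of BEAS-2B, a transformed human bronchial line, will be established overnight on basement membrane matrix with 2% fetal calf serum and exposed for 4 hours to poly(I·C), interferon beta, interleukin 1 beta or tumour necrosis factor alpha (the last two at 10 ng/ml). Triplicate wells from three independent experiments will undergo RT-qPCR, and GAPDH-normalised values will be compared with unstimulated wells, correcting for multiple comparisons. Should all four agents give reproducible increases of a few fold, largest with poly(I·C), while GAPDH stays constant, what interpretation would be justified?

Poly(I·C) can induce interferon beta and other cytokines in bronchial epithelial cells, so part of its effect at 4 hours could come through secreted mediators. This would matter if we were claiming four independent pathways. Our question, however, is which signals raise the transcript, and an increase counts whether it is direct or relayed. Matrix and serum are shared with the unstimulated wells, and constant GAPDH means that the ratios reflect changes in LLT1 itself.

Provided that the increases hold after correction, with the three independent experiments as the replicates, we will conclude that each of the four agents is sufficient to raise LLT1 mRNA a few fold within 4 hours in BEAS-2B cells. The transcript would thus respond both to antiviral signals, represented by a double-stranded RNA mimic and type I interferon, and to the proinflammatory cytokines interleukin 1 beta and tumour necrosis factor alpha. Poly(I·C) will be reported as the strongest stimulus at the doses and time tested, making it the natural starting point for examining surface LLT1 protein.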